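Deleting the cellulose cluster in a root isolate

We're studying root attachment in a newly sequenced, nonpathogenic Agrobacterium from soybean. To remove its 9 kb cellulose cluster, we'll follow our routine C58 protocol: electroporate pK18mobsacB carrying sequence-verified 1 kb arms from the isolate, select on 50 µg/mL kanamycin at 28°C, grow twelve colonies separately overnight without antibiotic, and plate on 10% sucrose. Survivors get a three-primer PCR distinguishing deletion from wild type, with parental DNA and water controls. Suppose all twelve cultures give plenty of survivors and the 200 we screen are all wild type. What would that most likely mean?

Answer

A true integrant with two 1 kb arms should resolve to deletion or wild type at broadly comparable rates. One arm can be favoured, but yours are equal in length and match the isolate, and twelve separate cultures protect against a single early wild-type jackpot. Even if only 5% of resolutions gave deletions, you would expect about ten among 200.

Could deletions arise and then disappear overnight? That would take a severe growth defect, and cellulose synthesis is normally dispensable for Agrobacterium in culture. An unfamiliar cluster could hide something essential, but that is a poor first bet. Inactivation of sacB is another familiar source of sucrose survivors. Those cells would still carry the plasmid's deletion junction, though, so a working three-primer assay should show the deletion product, usually alongside the wild-type band.

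That leaves the step nothing in the protocol verifies, which is whether the twelve colonies ever contained the plasmid. The kanamycin concentration comes from C58, and this isolate's susceptibility is unstated. Environmental agrobacteria vary in aminoglycoside tolerance, and over several days at 28°C, partly tolerant cells or spontaneous resistant mutants can form convincing colonies. Because suicide plasmid integration is rare, even a low background can outnumber real recombinants. Such colonies would have no sacB, grow freely on sucrose and type as wild type every time. Your parental DNA and water controls would look perfect throughout.

My reading is therefore that you most likely never had integrants, and that the result says nothing yet about whether the cluster can be deleted. I'd put that well ahead of the alternatives, though sucrose survival alone cannot prove it. Before screening more survivors, test the twelve original colonies by PCR for sacB and the deletion junction, using the plasmid as a positive control. Alongside that, plate cells electroporated without DNA on a kanamycin series at the same density, to see whether 50 µg/mL selects anything in this isolate.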